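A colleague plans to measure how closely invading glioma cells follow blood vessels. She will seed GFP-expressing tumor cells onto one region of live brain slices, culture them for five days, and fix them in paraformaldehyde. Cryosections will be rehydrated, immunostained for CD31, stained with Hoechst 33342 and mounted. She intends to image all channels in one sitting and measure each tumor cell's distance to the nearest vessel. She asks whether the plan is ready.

The plan is sound. Cultured slices, Hoechst and cryosections do bring a particular hazard to mind. When Hoechst or SYTOX Green is applied to living tumor slices, it spreads to all nuclei once the fixed sections are hydrated. Anyone using those dyes to record delivery or death must then image Hoechst in dry sections and read SYTOX Green on the intact slice.

Here, the label that distinguishes the tumor cells is GFP. Paraformaldehyde fixes that protein within the cells that made it, and it stays there through staining. Her Hoechst goes on after sectioning, with the sole job of showing every nucleus. No pattern of live-applied dye needs preserving.

She can follow her routine:

1. Fix the slices, cryoprotect them in sucrose and freeze them, limiting their exposure to light.
2. Cut serial sections through the seeded region and the surrounding tissue, so that cells which have traveled far are sampled too.
3. Rehydrate, block and stain for CD31, choosing a red or far-red secondary antibody that separates well from GFP. Include a section without primary antibody to judge background.
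4. Counterstain with Hoechst, rinse and mount.
5. Acquire all three channels from each field in the same session, with consistent settings. An unseeded slice will show how much green signal is autofluorescence.
6. Identify nuclei belonging to GFP-positive cells and measure their distances to the nearest CD31-positive vessel. Compare these with distances from random points in the same tissue, since some cells will lie near vessels by chance.

Collecting the channels together also suits her question, because cells and vessels are recorded in the same coordinates. A separate dry image would add microscope time and an alignment step without saving any information. She should proceed as written and image the mounted sections once.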